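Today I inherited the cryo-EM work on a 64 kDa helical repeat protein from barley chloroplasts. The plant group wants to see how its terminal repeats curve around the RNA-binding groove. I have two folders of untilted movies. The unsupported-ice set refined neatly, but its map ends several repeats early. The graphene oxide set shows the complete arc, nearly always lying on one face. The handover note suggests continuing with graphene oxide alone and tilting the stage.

Before I give up signal by tilting, I should ask what that short map proves. It tells me that most particles lack ordered terminal repeats. A minority could be complete and oriented differently from those on graphene oxide (GO).

I will first process GO independently and line up comparable views to learn what the end of the arc looks like. Next I need the original unsupported stack, with all the discarded classes restored.

The crucial move is to set aside the crowded, handsome classes of short molecules. I will then classify the leftovers in 2D using more classes, altering the number and repeating until I stop finding new complete views. Any class with visible helices and terminal repeats stays, even a thinly populated one. A 3D sort would be convenient, but it may distinguish the two forms less well.

Then I will compare orientation distributions. If they complement each other, I will join the intact particles, drop duplicates and refine. I want even angular coverage, similar resolution in each direction and a helix count consistent with prediction. If the terminal repeats weaken, I was too generous in selecting.

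I may find the right views in insufficient numbers. Dividing the particles I need by my intact yield per micrograph will size another untilted, unsupported collection. I would use holey gold for its dependable usable area and aim at the thinnest ice still holding protein.

Support for this strategy is slim, so I must measure my own intact fraction. I should also tell the plant group that, although air–water interface damage is the likely cause, GO could be stabilizing naturally disordered repeats.

If I find no complete arcs, or only the familiar face, I will try a small batch at 30–35° and continue only if it adds detailed views and improves the map.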